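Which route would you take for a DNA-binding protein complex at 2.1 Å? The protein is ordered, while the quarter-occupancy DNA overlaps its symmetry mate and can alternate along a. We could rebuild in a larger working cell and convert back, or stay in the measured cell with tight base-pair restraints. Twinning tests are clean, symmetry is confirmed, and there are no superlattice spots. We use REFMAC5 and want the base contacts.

**Best answer:** A hidden twin is the obvious suspect, but your tests answer that.

The choice turns on having two faint structures mixed in one volume. Rules about each structure's shape keep it plausible without establishing which signal belongs to it. Tight restraints could therefore give you handsome DNA fitted partly to its mate, and incorrect base contacts.

I'd try the larger cell. Treat it as a trial, because success at your resolution and occupancy is uncertain.

Quadruple a, provided that the operators allow clash-free packing which averages to quarter occupancy. Set all molecules to full occupancy and reindex as (4h, k, l). Preserve your free-R assignments and extend flags to the unmeasured reflections, because REFMAC5 then fills those terms, which should separate the DNA copies. Regenerate the translated proteins from one corrected copy each round.

Three-quarters of the terms will come from the model, so insert a wrong base as a control. It should show up as wrong, and if it doesn't, don't trust the map for base assignments. Finish by collapsing to the measured cell with the DNA at 0.25, refining against the original data, and checking R-free and difference density before deposition.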